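A geneticist would naturally assume that human cutoffs for calling sex from X-chromosome coverage will serve for sheep. I read that on one sheep reference genome, possibly because it is incomplete, ordinary ewes fall short of the female threshold. What looks like a fact about sex partly describes the material used for calibration.

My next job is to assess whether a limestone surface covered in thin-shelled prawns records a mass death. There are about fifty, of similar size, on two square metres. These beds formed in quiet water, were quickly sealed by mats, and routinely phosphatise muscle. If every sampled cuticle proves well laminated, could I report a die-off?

I'd be importing a criterion too, and with it the traits of its source. Thick-shelled lobsters are my humans: lamination is taken to mark their carcasses because resorption before moulting is thought to erase the inner layers. If prawns differ, I could mistake a heap of cast shells for a catastrophe.

And prawn moults can keep their lamination, fine inner layers included. How often is unknown, but I couldn't claim even a probable die-off. Nor can I reset a threshold, as for sheep, when the groups look alike.

I'll count as dead only specimens with muscle, sought under visible and 365 nm light. Well-exposed bodies whose spectra match local cuticle at several spots go down as moults, especially if articulated but missing the carapace. The remainder stay unassigned.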